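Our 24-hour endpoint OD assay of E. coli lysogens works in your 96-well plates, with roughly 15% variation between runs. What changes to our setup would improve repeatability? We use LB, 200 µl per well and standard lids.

Start with evaporation, a common source of variation over 24 hours under standard lids. Fill the outer 36 wells with sterile water or LB, use the inner 60 for samples, and incubate in a humidified chamber without stacking. Weighing the plate before and after shows how much you lose. If it exceeds about 5%, try a breathable membrane.

Next, reduce the volume to 150 µl for better aeration and less splashing, and keep the shaking speed, orbit and temperature fixed. This changes the path length, so establish a new baseline. Use one batch of LB, grow precultures from fresh colonies for a fixed time, and start every well at the same OD, around 0.01.

Before reading, resuspend the cells and remove the lid to avoid condensation. Subtract an LB blank, and check a fivefold dilution, since overnight cultures often exceed the reader's linear range. Run at least three wells per strain in varied positions, with the same reference strain on every plate. If whole runs shift together, normalising to that reference will remove much of the variation.

Lysogens can also lose OD through spontaneous induction, so record one full growth curve alongside the nonlysogenic parent. With some prophages, such as the O104:H4 Stx2a phage in K-12, the fall can start soon after exponential growth ends, leaving little plateau to read. If only the lysogens decline, report peak OD as well as final OD, since the endpoint then reflects lysis as well as growth. Around 10% between runs is a reasonable target, though 15% is already workable for large differences.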